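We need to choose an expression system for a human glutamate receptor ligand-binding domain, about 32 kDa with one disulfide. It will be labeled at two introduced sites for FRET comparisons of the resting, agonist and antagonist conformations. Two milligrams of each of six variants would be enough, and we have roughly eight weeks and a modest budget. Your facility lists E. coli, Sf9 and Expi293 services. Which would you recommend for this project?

I'd use E. coli. Isolated AMPA, kainate and several NMDA receptor binding domains fold well there without glycosylation, and it best fits your budget and schedule.

Use a His-tagged S1S2 construct with published boundaries in Origami B(DE3) or SHuffle to form the disulfide. Induce with 0.1 to 0.5 mM IPTG overnight at 18 °C, budgeting 2 to 4 liters per variant. Pilot the parent and one variant first, checking ligand binding after labeling.

If you label cysteines, replace exposed native free ones and keep reduction mild to preserve the disulfide. Purify with glutamate for stability, then dialyze exhaustively, or your resting sample will remain partly agonist-bound.

Switch to secreted Expi293 expression if you have no functional protein by week three, or start there if the receptor is metabotropic. Sf9 adds time for little benefit.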